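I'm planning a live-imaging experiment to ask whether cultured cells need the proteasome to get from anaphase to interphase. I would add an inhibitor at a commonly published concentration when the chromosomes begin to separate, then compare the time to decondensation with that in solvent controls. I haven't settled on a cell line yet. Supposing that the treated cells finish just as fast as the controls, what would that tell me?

It would tell you that this treatment, given at that moment, doesn't delay exit. To say anything about the need for proteolysis, you must know that the drug acted in time.

That varies between systems. At 37°C, human U2OS and hTERT-RPE1 cells arrest for hours if 20 µM MG132 is added at onset or 1–2 minutes before, though addition 1–2 minutes after leaves anaphase duration unchanged. Drosophila S2 cells at 25°C exit despite the same dose at onset, probably because inhibition builds too slowly. They do arrest when they enter anaphase 30–60 minutes after dosing. Cell type could explain the contrast, but temperature, medium and dish coating differ too.

If you choose either human line, use that dose at onset. If you choose S2, first try marking many metaphase cells in drug-free medium, adding 20 µM MG132 after one five-minute imaging round, and keeping those that enter anaphase 30–60 minutes later. Expect to lose others to metaphase arrest.

With any other line, inhibitor or conditions, run this pilot:

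1. Mark metaphase cells in two dishes, and give one drug and the other vehicle.
2. Record the time from dosing to anaphase onset for each cell, and film until well after the controls have exited.
3. Score each whole movie as normal exit, metaphase arrest or anaphase arrest. In anaphase arrest, chromatids stay separated and condensed, although they often return to a metaphase-like state later.
4. Plot outcome against lead time.

If cells dosed right at onset arrest in anaphase, your original schedule will do. If normal exits give way to anaphase arrests at longer lead times, there is a lag, and you should work in that later window. If you get only metaphase arrests, try dosing individual cells at onset. If nothing arrests, test fresh drug or a higher dose. Set your schedule from that plot, and then run the main comparison.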